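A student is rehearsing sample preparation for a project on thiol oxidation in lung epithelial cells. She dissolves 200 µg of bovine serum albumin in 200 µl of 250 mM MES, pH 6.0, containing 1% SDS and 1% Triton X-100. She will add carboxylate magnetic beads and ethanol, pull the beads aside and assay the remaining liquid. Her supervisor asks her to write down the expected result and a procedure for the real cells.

Keep the buffer at pH 6.0, and predict that under 10% of the albumin, or less than 20 µg, will remain in the liquid.

Question 1. Why is it a mistake to predict that most of the albumin stays dissolved?

That prediction relies on folded albumin's tolerance of ethanol and on repulsion between SDS-coated protein and negative beads. Neither is a good guide to this process, known as SP3. The albumin is denatured, and ethanol is thought to loosen its detergent coat and aggregate it onto the beads, with the concentrated MES screening charge.

Question 2. How should she process the cells?

She should lyse them in the same buffer with 100 mM N-ethylmaleimide, which is compatible with capture, and omit that reagent from total-thiol controls. After shearing the DNA, she incubates at 55 °C for 30 minutes. She mixes 200 µg of protein in 200 µl with 40 µl of 50 µg/µl beads for five minutes, adds 400 µl of absolute ethanol and shakes for five more. Following two minutes on the magnet, she saves the liquid and washes the beads twice with 80% ethanol. She then digests on the beads with 2 µg each of trypsin and Lys-C in 50 mM HEPES, pH 7.7, and pools the digest with a second elution.

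Question 3. How can she tell whether binding worked?

She calculates the fraction lost as supernatant concentration × 640 µl ÷ 200 µg, using standards with matching detergent and ethanol. If it greatly exceeds 10–20%, she examines assay background, ethanol proportion, bead quantity and DNA shearing before suspecting pH. Peptide yield cannot answer this question, since washing, digestion and elution may leave only half the input. Her own check matters because compatibility is established for only a few sample types.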